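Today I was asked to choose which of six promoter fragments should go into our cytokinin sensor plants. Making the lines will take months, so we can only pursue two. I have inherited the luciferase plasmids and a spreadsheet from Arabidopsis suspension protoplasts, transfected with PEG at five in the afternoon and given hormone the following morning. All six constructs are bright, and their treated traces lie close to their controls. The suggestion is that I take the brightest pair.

I need to rank these by inducibility, and I doubt this spreadsheet can do that. The cells had all night to make luciferase before seeing hormone. If that background is B and the hormone adds S, the ratio I see is 1 + S/B. A large B pushes good and poor fragments alike toward one. Baseline normalization will not recover the difference, and choosing by brightness might just select the leakiest pair.

So I will repeat the screen with a morning transfection. I will include a type-B response regulator as a positive control, remembering that it can lift basal activity, and balance all mixtures with empty vector because added plasmid depresses output.

If the washes end at 09:00, the cells can sit at about 25°C until 15:00. Then I will distribute each transfection into four mock and four hormone wells, bring D-luciferin to 200 µM, and immediately start reading at 5-minute intervals. At 16:00 I will add trans-zeatin to 1 µM, or solvent, and restart straight away for up to 10 hours. Fast fragments should peak around 17:00 to 18:00.

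After confirming that paired baselines match, I will integrate the traces from treatment onward. Each fragment gets two numbers: AUC(treated)/AUC(mock) for contrast, and AUC(treated) − AUC(mock) for the light attributable to hormone. I want candidates that do well on both.

The six-hour rest is supported by only one culture, and the masking explanation is inferred. Before discarding anything, I should try 4, 6 and 8 hours beside overnight, judging by separation relative to well-to-well noise. Weak fragments might need eight. If everything stays flat, qPCR of an endogenous target will tell me whether the cells respond, since native genes can still be induced after a night's rest.

Only then will I nominate two fragments. The finished stable plants will not need this timing rule.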